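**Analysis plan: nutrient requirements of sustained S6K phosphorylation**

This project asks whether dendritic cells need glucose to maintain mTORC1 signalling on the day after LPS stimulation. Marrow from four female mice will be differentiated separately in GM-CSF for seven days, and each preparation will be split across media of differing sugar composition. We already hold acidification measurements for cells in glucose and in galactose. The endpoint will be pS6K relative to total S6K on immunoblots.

Glucose dependence will be judged by comparing 10 mM with 0.5 mM glucose within each mouse, with no replacement sugar added. Both media will contain dialysed serum and be applied for 20 hours, following 8 hours of normal activation and a wash. Reduced pS6K with increased pACC in viable cells will support dependence, and 20 nM rapamycin will define full inhibition.

Galactose is excluded from this comparison because it supports enough respiration to prevent AMPK from restraining mTORC1. Unchanged pS6K in that medium would not show that glucose is dispensable.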